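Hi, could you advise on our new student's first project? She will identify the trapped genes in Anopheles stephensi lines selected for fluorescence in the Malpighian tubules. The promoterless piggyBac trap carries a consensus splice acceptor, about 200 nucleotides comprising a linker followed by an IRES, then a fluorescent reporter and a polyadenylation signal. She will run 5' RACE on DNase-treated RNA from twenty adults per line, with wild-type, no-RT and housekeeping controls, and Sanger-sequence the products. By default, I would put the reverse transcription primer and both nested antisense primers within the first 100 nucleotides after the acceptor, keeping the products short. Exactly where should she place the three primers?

Primers just after the acceptor will work only if that sequence is present in the transcript that makes the reporter. If the upstream exon splices to the intended acceptor, it is, and the products will be conveniently short. Genomic contamination and mispriming are covered by DNase and the no-RT and wild-type controls. Whole adults dilute tubule RNA, but nested PCR should recover a message abundant enough to give visible fluorescence.

The remaining assumption is that the linker and IRES are passive during RNA processing. Many IRES elements contain a polypyrimidine tract followed by an AG, which is also the core of a splice acceptor. A host exon could therefore join within or near the end of the IRES, removing the first 100 nucleotides while leaving a translatable reporter. The consensus acceptor upstream should compete well, but it does not guarantee exclusive use. Moreover, IRES activity depends strongly on the host, and if this one is weak in mosquitoes, selecting fluorescent lines would favor insertions that bypass it.

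In such a line, the default primers would give nothing, or recover only a minor transcript, while the housekeeping control looked normal. How often this happens with this construct is unknown, but every transcript that produces fluorescence must contain the reporter. Priming there adds only about 200 bases to the final product, which is manageable for PCR and Sanger sequencing. It also means copying through a structured IRES, which a thermostable reverse transcriptase compatible with her RACE chemistry should handle.

The default thus risks missing real traps for very little gain, and all three antisense primers should go in the reporter coding sequence. Counting from its start codon, she should place the reverse transcription primer at about 200 to 250, the outer PCR primer at 120 to 150, and the inner primer at 60 to 90, then sequence with the inner primer back across the junction into the trapped exon.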